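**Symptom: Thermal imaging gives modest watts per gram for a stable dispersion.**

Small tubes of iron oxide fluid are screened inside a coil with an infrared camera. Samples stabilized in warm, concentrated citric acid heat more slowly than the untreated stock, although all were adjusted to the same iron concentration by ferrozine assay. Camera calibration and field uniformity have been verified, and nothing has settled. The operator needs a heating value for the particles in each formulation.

**Likely cause:** Such readings arise when acid etches cores into complexes and ultrasmall fragments. These scarcely heat, yet can make up roughly half the assayed iron, depending on preparation.

**Remedy:** Record a magnetization curve on a frozen, known volume of each finished fluid. Correct for diamagnetism and extend the straight high-field portion back to zero field. That moment, divided by the bare-core specific magnetization (about 50 A·m²/kg at 7–8 nm), is the magnetic oxide mass. Scale it to the tube volume and recalculate watts per gram. As a check, 70% of this mass should match assayed iron in the untreated stock.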